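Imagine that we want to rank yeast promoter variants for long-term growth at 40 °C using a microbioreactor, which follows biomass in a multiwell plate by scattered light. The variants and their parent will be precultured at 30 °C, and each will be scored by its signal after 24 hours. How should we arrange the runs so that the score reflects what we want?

The standard design uses one plate and one run, but it observes only the first batch after warming, however often the instrument reads. Flask cultures show the danger: CEN.PK yeast with Kluyveromyces marxianus ERG1 replacing its own gene does not detectably exceed its parent's 24-hour density in YPD at 40 °C until the third daily passage.

Consider how a well generates its signal. Growth from density A to density B takes log₂(B/A) doublings, so a rise from OD600 0.1 to 3.2 would cover only five. Extending the run eventually just measures cells in spent medium. To observe continued growth, we must renew the medium while carrying the same population forward.

Accordingly, calibrate scattered light against OD600, and assign five independent wells to each strain. Every 24 hours, record the signal and seed a fresh plate at OD600 0.1 from the hot one. Compare variants with the equally passaged parent using two-sided Welch's t-tests.

A delay is unproven for these variants in wells, so start with about seven passages and check that the daily endpoints flatten. Rank the variants on those final, steady values.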